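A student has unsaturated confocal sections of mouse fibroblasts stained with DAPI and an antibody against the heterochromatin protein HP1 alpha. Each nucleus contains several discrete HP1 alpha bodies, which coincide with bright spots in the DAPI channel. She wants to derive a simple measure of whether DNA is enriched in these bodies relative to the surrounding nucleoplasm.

Start with what a pixel records. Its intensity is approximately I = B + kfC, where B is background, k is instrument sensitivity, C is DNA concentration, and f is fluorescence per unit of DNA. Subtracting background and dividing cancels k:

R = (mean body intensity − B) / (mean nucleoplasm intensity − B).

Thus R equals the concentration ratio multiplied by the ratio of f in the two regions. Enrichment can look like depletion if f is low enough inside the bodies. This probably explains why Tetrahymena Pdd1p bodies are faint with DAPI but intense with an anti-DNA antibody. Nobody knows what would lower f there, so another dye is no assured remedy, and one uses the antibody with supporting in situ hybridization.

The student's bodies are mouse chromocenters, which are known to be compact and are bright in her images. No such reversal is present, so DAPI serves. She should outline the bodies by HP1 alpha, sample nucleoplasm outside nucleoli, and calculate R, expecting a value above 1. Because DAPI favors their AT-rich satellite DNA, R describes relative staining rather than an exact concentration ratio.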